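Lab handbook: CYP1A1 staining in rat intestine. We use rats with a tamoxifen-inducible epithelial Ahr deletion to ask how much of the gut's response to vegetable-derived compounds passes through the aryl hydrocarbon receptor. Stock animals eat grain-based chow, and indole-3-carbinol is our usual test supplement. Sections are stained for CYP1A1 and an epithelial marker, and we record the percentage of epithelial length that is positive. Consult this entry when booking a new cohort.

1. Pilot the diets in normal rats. Confirm that purified food lowers CYP1A1 and that the supplement restores it. This approach rests on limited evidence from another gene in mice, so establish the timings here.
2. **Get the target low on purified food before giving tamoxifen.** This step matters most. Chow already supplies AHR activators, and expression induced beforehand may survive deletion and imitate receptor independence. Delaying collection may not remove it.
3. Dose knockouts and Cre-negative littermates alike, keeping them on purified food until the receptor is gone. Any later rise then has to happen without it.
4. Add the supplement for half of each genotype. This recovers the control signal, without which both genotypes would look blank. The other half provide baselines.
5. Check that baselines are low and refed controls resemble continuously supplemented rats. A failure means the feeding periods need adjusting.
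6. Subtract each genotype's baseline from its refed score, then report 1 − (knockout rise / control rise). This measures dependence of induction, and maintenance may differ.
7. Verify deletion in positive patches, because cells that escaped Cre still respond.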